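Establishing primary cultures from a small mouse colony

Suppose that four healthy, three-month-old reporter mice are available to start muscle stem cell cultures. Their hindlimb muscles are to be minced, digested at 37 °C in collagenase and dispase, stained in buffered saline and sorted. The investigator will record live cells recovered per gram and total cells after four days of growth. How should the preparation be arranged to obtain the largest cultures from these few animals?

The detail that matters is that living cells will pass through warm digestion with nothing to restrain their stress kinases. Dissociation switches on p38 and JNK in these cells within 40 minutes. Including SB202190 and SP600125 throughout isolation improves recovery, survival and expansion, as well as engraftment in injured, immunodeficient hosts depleted of stem cells. Without the drugs, expect fewer cells, with only about half the proportion dividing by 48 hours.

Full strength means 10 µM SB202190 plus 2.5 µM SP600125. Either compound helps in culture, but larger colonies require the pair.

1. Collect the muscles in HBSS/BSA with both drugs at one-tenth strength.
2. Mince, and digest at 37 °C in 2 mg/mL collagenase A and 3 mg/mL dispase II with full-strength drugs.
3. At 20 minutes, allow the fragments to settle. Transfer 1 mL of the upper phase to ice-cold HBSS/BSA, also at full strength.
4. Give the fragments 1 mL of fresh enzyme solution with drugs, digest for 20 minutes more, and pool.
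5. Maintain full strength for red cell lysis, staining and sorting, and wash at one-tenth strength.

Is success certain? No, not in every preparation. The benefit is established for healthy adult mouse muscle handled this way, so it should be expected here. It is not established for old or diseased donors, different enzymes or long digestions. The drugs may also act partly through other targets, so alternative p38 or JNK inhibitors might not replace them.

A laboratory that departs from these conditions can split tissue from several donors between the drugs and matched DMSO, with identical digestion and gates, and compare live yield per gram and subsequent drug-free growth. These four mice fit the established conditions, so use both named inhibitors from dissection to the end of the sort.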